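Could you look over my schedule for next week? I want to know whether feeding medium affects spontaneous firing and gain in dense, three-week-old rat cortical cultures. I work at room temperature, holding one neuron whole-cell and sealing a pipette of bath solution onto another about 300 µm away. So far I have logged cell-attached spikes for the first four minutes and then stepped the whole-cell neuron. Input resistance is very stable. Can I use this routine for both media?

Move the start of all measurements, spike logging included, to 10 minutes after the last seal. Five is the minimum.

Your approach mechanically launches a calcium wave, even with bath solution in the tip. Neighbors that join it remain more excitable for minutes, initially giving about a quarter more evoked spikes, while their input resistance holds steady. Your present routine falls within that period.

Once the whole-cell neuron has recovered from its own seal, take a baseline threshold and firing-versus-current curve. Bring in the other pipette at minimal pressure while recording voltage. A prolonged depolarization after about six seconds (300 µm at 50 µm/s) suggests a responder. Release pressure, seal and start a timer, resetting it for every retry. After the wait, which must match between media, log spikes and then run steps.

Recovery is only loosely timed, and the delay is precautionary for the cell-attached neuron. Check both in a few pairs by comparing responders with their own baselines at 2, 5 and 10 minutes and seeing when spikes per minute level off.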